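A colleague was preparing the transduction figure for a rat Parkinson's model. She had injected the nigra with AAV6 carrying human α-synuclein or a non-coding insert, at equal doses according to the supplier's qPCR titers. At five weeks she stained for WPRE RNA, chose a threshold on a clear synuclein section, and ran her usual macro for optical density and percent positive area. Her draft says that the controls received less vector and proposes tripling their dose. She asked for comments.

The draft's conclusion does not follow, because properly injected controls would also be expected to score low. A transcript without an open reading frame tends to appear as scattered puncta, whereas a coding transcript fills the cell. Nuclear retention or faster cytoplasmic decay is the likely cause. Both outputs of the macro therefore mix RNA handling with delivery. Nor can she count on synuclein toxicity to level the groups, since the surviving cells can still outstain a control given at a higher dose.

The most useful repair needs only the existing slides. She should choose a new threshold from pilot sections of both groups and uninjected tissue, so that lone puncta are retained. On each serial section she should then trace the territory in which labeled cells occur, however faint they are. The summed territory inside the nigra, divided by summed nigral area, gives coverage for each rat. Puncta throughout the nigra are consistent with a good injection, while absent or displaced labeling calls for a look at the surgery or assay.

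The figure should also show both staining patterns at high power with a nuclear counterstain. Density can remain as a check among rats given one construct, but it should not scale outcomes or set a common exclusion limit.

For the next cohort, she should retiter both stocks by droplet digital PCR, which can disagree with qPCR by about twofold, and state beforehand that paler controls are expected. If she wants to write that delivery was equal, she needs tissue vector DNA from rats taken before neurons begin dying. Tripling the dose to match staining could cause gliosis in the controls. A higher dose included for other reasons should label a wider territory.

These safeguards rest on reasoning, and the underlying evidence is slim, so she should not assume any particular density ratio.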